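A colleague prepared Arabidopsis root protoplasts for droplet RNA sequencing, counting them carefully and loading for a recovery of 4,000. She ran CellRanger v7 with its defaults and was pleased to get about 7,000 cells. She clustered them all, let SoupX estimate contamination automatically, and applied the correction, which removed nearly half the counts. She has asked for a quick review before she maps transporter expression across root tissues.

The correction should be redone after checking the cell calls. A careful loading is unlikely to yield 3,000 bonus cells. If these are empty droplets or broken protoplasts, their RNA resembles the background, which can drive SoupX's estimate up severalfold and erase real transporter expression. Whole-cell preparations commonly need a tenth or less removed.

She should draw a histogram of log UMIs for the called barcodes. If it has a separate low hump, the most useful change is rerunning `cellranger count` with `--force-cells=4800`. That 20% allowance is provisional. The hump should shrink without disappearing, and if it disappears she should raise the allowance to avoid losing intact protoplasts.

As a further precaution, she should remove barcodes below this library's minimum between the humps. She should cluster them first and keep any group with distinctive markers, because real RNA-poor root cells would be harmed by either cut.

She can then recluster, rerun `autoEstCont` using the complete raw matrix, and apply `adjustCounts` once slightly different caps give much the same answer.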